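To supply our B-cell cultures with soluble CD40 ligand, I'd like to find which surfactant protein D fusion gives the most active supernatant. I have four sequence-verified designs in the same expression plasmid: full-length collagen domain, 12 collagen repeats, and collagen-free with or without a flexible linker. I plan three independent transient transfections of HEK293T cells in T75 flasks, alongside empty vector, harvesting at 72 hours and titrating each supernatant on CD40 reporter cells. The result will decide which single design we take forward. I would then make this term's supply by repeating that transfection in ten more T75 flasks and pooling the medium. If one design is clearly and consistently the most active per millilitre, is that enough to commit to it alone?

Activity per millilitre combines how much protein the cells secrete with how potent each molecule is, so your screen won't tell you why a design wins. That would matter if you meant to purify the protein or study its assembly. You will be adding supernatant by volume, though, so the combined quantity is the one you need.

A lucky transfection or a saturated reporter could produce a misleading ranking. Three independent transfections address the first, and titration addresses the second. Empty-vector medium shows whether anything else released by HEK293T cells triggers the reporter, while the shared plasmid and verified sequences remove the obvious construct artefacts.

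Rankings can also change between screening and production, particularly for collagen-containing proteins, whose folding and secretion depend on the host and culture conditions. Here you keep the same cells, flask size, transfection and harvest time. Ten more T75 flasks simply repeat the process you tested, and pooling averages their variation. Any degradation during the 72 hours is already included in your measurement.

The remaining question is how well the reporter represents B cells. Your designs may assemble into different multimers, and B cells can be more demanding about receptor clustering than a reporter line. The effective dilution and the size of the lead may therefore differ. However, both respond through clustering of CD40, so the reporter gives credit for useful assembly as well as abundance. A reversal would be most plausible between closely matched designs, whereas you are proposing to act on a clear, consistent lead across titrations. I would expect that to identify a useful reagent, even though it cannot prove the same order for every B-cell response.

The commitment is also small and reversible. It amounts to ten flasks and about a week, with the other plasmids still available, and the first B-cell cultures will show how the pool performs. Producing a second design in parallel would cost about as much as the repeat it was meant to insure against.

So yes, a clear and consistent winner is enough. Take that design forward alone, transfect the ten flasks and pool the medium as planned.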